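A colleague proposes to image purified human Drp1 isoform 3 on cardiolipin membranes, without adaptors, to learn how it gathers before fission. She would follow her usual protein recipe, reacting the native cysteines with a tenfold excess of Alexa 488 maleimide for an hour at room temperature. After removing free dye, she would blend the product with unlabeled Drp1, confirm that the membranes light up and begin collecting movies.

The labeling has to change. Although a small dye seems harmless, this recipe leaves Drp1 with almost no lipid-stimulated GTPase activity, for reasons that remain unsettled. Her check could easily miss that. Some inactive preparations still coat membranes, and the unlabeled protein in her blend could disguise the defect.

One replacement that works is C-terminal mEGFP at 0.5 µM with an equal amount of unlabeled Drp1. GFP has its own cost, however: at either end it can remove more than half the activity. N-terminal mEGFP is another candidate, as is BODIPY-FL iodoacetamide at about two dyes per monomer. The latter can retain stimulated activity, but it raises the basal rate, and severing with it is unproven.

Experience with these probes differs from lab to lab, so she should spin out aggregates and examine hers before blending. That means comparing phosphate release with and without 25 mol% cardiolipin liposomes, with wild type in parallel and a mock-labeled control for any dye. It also means looking for protein on tubes after ten minutes and a wash. I recommend making the C-terminal fusion and proceeding once it shows both stimulation and binding unaided.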